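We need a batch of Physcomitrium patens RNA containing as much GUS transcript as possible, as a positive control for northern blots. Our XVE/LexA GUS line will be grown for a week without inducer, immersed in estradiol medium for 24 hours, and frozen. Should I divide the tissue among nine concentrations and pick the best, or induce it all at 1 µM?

Stunting from prolonged induction needn't trouble you, since the tissue is grown beforehand. Relying on one setting of an adjustable system is the more interesting issue, because it conceals whatever happens at other settings. In XVE rescue of moss knockouts, whole developmental stages can lie between 0.02 and 1 nM, and only closely spaced doses, scored by phenotype, reveal them.

That loss matters when intermediate states are the object. You want only maximal expression, and during a 24-hour immersion reporter transcripts can keep rising up to about 1 µM. Lower doses would spend tissue on information that you won't use. Induce the whole batch at 1 µM and freeze it the next day.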